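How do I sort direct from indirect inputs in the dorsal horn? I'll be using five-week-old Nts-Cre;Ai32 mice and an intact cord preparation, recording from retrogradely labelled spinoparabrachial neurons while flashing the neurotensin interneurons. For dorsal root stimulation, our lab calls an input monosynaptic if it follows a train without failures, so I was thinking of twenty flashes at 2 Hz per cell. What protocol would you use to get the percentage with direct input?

A quick tally from that train would misclassify real direct inputs as indirect or absent. In unsliced cord under modest light, Nts-Cre;Ai32 interneurons follow 0.1 Hz pulses but often fail at 2 Hz. A missing synaptic current may therefore just be a missing presynaptic spike. Some other spinal interneurons follow 10 Hz in slices under different illumination, for reasons that remain unknown, so you need figures from your own setup.

1. Patch labelled Nts cells in the intact cord with your mapping light. Count spikes for ten 5 ms flashes at each of 0.1, 2 and 10 Hz.
2. Hold them at −70 mV and measure the current during 500 ms of light. Tiny currents without spikes call for more light or a later retest. With large currents and poor spiking, waiting may not help.
3. Discard any rate they cannot follow.
4. Give each spinoparabrachial neuron ten 5 ms flashes at 0.1 Hz, and flag responses with short, invariant latencies.
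5. Apply tetrodotoxin plus 4-aminopyridine to those candidates.

Base your percentage on the inputs confirmed in that last step.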